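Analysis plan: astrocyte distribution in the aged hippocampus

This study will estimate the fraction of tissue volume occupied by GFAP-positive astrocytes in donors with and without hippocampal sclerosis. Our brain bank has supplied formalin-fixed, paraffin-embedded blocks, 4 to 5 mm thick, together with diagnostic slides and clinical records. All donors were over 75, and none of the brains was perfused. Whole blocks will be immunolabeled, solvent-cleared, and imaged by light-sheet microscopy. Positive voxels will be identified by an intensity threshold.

A threshold can score lipofuscin and residual blood as GFAP, and bleaching alone often leaves both bright. The familiar remedy of applying copper to stained tissue would create the opposite error, since in cleared blocks it also suppresses true labeling. We therefore fix copper treatment before immunolabeling. Its benefit survives staining and clearing, so no later application is scheduled.

**Preparation.** The default conditions are room temperature and gentle agitation.

1. Blocks are dewaxed, rehydrated, dehydrated through a tetrahydrofuran (THF) series, delipidated overnight in 2:1 dichloromethane:THF, and rehydrated.
2. They are bleached in 28% hydrogen peroxide containing 4% THF for 20 hours at 4°C without light, then washed twice in PBS, an hour per wash.
3. They spend three hours in darkness in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.
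4. Two further hour-long PBS washes are followed by one overnight.
5. Three hours in 10–30% formic acid and a wash are added if pilot labeling is faint. Heated citrate and Tris-EDTA are excluded because they can destroy blocks.
6. Permeabilization, blocking, and labeling take place at 37°C, with up to four weeks allowed for staining. A two-week incubation reaches 1:200 through four 1:800 doses spaced half a week apart.
7. Blocks are washed, dehydrated in THF, delipidated with dichloromethane, and cleared in dibenzyl ether.

**Validation.** Findings from other groups are mixed, and the loss caused by late copper has not been quantified, so this sequence requires local confirmation. Adjacent spare pieces will be prepared with or without pretreatment, with no-primary controls for both. Under one set of acquisition settings, we will measure background and background-subtracted GFAP intensity separately at the surface and center.

**Decision.** Study blocks will be committed only if pretreatment reduces pigment fluorescence and preserves labeling at both depths. Pretreated no-primary controls will then guide the threshold.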